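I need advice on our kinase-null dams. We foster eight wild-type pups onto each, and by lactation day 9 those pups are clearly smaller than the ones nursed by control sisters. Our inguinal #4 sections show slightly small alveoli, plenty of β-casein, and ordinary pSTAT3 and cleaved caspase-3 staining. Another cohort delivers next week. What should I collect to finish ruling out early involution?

The standard approach lets #4 speak for the whole mammary system, but it misses regression confined to other pairs. Your sections could look just as they do while the same dams' thoracic #3 glands were severely involuted. Abundant β-casein does not prove that enough milk reaches the pups, either.

In the new cohort, make #3 and #4 your primary samples. Track deaths and teat use until day 9, then inspect and photograph every pair before cutting. Weigh both positions, retaining shrunken or unsuckled glands, and fix one side while freezing the other. Score alveoli, nuclear density, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein for each. Using one value per dam, compare null #3 with control #3, and do likewise for #4.

You are looking for alveolar loss together with more pSTAT3, more cell death and less pSTAT5. If you find it, check for teat abandonment, and examine virgin and late-pregnant glands for a developmental defect. How often #4 misleads is unknown, so keep involution open until you have seen #3.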